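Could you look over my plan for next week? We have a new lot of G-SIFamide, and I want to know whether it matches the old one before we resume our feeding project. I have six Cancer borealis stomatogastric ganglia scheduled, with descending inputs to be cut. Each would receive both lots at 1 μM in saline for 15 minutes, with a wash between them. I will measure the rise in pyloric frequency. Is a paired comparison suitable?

Yes, test both lots in every ganglion. Reuse becomes a problem when G-SIFamide is given at 1 μM in hemolymph or at 10 μM in saline, because one such application suppresses later gastric mill activation for hours. Your applications are all 1 μM in saline, which causes no detectable desensitization. Pyloric acceleration also persists even after the stronger treatments.

Rest each preparation for 30 minutes after cutting the inputs. Randomly choose three to receive the old lot first, and give the other three the new lot first. Record a saline baseline, apply the peptide for 15 minutes, and superfuse saline for 60–90 minutes. Then take a new baseline and apply the other lot. Keep temperature matched, since warming also speeds the rhythm.

Subtract the preceding baseline from each response, and calculate new minus old for every ganglion. Report the mean difference with its paired confidence interval, and see whether that interval lies within a tolerance you chose beforehand. Expect little gastric mill activity from either lot at this dose.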